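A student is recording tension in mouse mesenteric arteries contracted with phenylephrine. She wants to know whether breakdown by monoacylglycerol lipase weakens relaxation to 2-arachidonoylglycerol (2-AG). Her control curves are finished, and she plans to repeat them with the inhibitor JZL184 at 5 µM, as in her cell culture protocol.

**Why might 5 µM mislead her?**

JZL184 above 300 nM reportedly relaxes rat mesenteric arteries by itself. Similar relaxation here could pass for a stronger 2-AG response.

**What should she try instead?**

She should incubate with 300 nM for 40 minutes, which enhances 2-AG relaxation in rat vessels. Covalent inhibition builds with time.

**How can she tell whether that suits mice?**

The threshold is poorly documented and may differ between species. She should first compare inhibitor alone with vehicle in contracted segments for a full curve's duration, lowering the concentration if it reduces tone.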